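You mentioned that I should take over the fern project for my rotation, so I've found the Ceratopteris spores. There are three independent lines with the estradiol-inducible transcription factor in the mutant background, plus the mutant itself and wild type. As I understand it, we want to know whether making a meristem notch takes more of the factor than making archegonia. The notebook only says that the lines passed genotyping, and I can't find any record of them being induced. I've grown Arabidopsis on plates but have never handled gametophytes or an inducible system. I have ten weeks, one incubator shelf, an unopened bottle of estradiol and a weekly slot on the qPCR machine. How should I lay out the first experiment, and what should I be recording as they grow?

Start with a broad dose test to learn which lines respond, and over what range. Make 10 mM estradiol in DMSO and freeze aliquots. Grow all three lines on 0, 0.01, 0.1, 1, 10, 100, 1,000 and 10,000 nM, all with 0.1% DMSO, and include mutant and wild type at zero and the top dose. Use small duplicate plates of C-Fern medium.

Surface-sterilise the spores, sow sparsely and evenly, and grow at about 28 °C in continuous light under a clear lid. Density matters because hermaphrodites release antheridiogen, which turns their neighbours male, and males make neither notches nor archegonia.

Photograph about 30 individuals per dose every two days from day 6 to day 20. Record sex, size, when the notch and first archegonium appear, and archegonium number and position. Around day 10, harvest sister plates for transgene qPCR.

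In weeks four to six, repeat with twofold steps wherever rescue begins, leaving the remaining weeks for confirmation. If every dose rescues, go lower, unless the DMSO plants are rescued too, which suggests leakiness. If none does, qPCR will show whether induction failed.

Archegonia without a notch at low expression, with both at higher expression, would support your idea, provided the notch isn't merely late.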